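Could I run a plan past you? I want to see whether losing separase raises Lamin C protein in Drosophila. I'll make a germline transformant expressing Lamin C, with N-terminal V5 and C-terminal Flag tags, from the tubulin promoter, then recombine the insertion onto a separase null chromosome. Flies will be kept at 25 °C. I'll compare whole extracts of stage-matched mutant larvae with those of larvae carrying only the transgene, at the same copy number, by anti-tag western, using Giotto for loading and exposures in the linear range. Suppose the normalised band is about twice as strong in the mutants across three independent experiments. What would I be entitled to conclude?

You could conclude that losing separase roughly doubles the steady-state level of your tagged Lamin C in larvae, and that this doesn't require Lamin C's own promoter.

My first thought is whether the transgene itself could produce the difference, since insertion site affects expression and tags can affect stability. But you're recombining the same insertion onto the mutant chromosome and matching copy number, so both groups have the same position, dose and tags. Those might shift the baseline, but they give no reason to expect a twofold gap between genotypes. You've also matched stages, normalised for loading and stayed in the linear range, so a doubling in three independent experiments is well within what a western can establish.

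Because the tubulin promoter drives expression, the result points towards regulation after transcription, such as slower protein turnover. I'd word that part as a suggestion, since abundance alone doesn't tell you the mechanism or whether separase cleaves Lamin C directly. For the question you're asking, the plan is sound.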